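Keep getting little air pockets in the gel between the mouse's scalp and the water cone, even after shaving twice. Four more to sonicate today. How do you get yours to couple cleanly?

The likeliest culprit is stubble, which traps air however closely you shave. Use depilatory cream, then put bubble-free gel onto wet skin.

1. Apply the cream with a cotton swab for 30 to 60 seconds, protecting the eyes with ointment and avoiding any nicks. Wipe it off and rinse well. Keep to the short end on skin you've already shaved twice.

2. Spin the gel in a conical tube at about 1,000 to 2,000 g for five to ten minutes, since squeeze bottles often add air. Prepare enough for all four mice now, and load it gently into the back of a syringe.

3. Wet the scalp with degassed water so the gel spreads into the skin's creases. Keep eye ointment off this area, because grease stops it wetting.

4. Discard the first bit of gel, then dispense one generous mound with the tip buried in it. Don't rub or spread it, as that folds air in.

5. Wet the cone's membrane and let it bulge slightly. Lower it slowly so that it touches the center first and pushes gel outward. If you lift off to reposition, wipe clean and start with a fresh mound.

6. Shine a light through from the side. Draw out a stray bubble with a pipette tip, or sweep it to the edge.

If pockets persist, their position tells you the cause. Bubbles on the skin mean hair or grease, bubbles throughout came with the gel, and a flat pocket under the membrane means a wrinkle or a dip, so retighten it or add water. Check inside the cone too, since bubbles there can look as though they're in the gel.

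With no cream or centrifuge today, wipe the stubble with a little dilute mild soap, rinse, leave it wet, and use gel from a fresh bottle stored nozzle down. Note any mice with doubtful coupling, in case their openings turn out weak.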